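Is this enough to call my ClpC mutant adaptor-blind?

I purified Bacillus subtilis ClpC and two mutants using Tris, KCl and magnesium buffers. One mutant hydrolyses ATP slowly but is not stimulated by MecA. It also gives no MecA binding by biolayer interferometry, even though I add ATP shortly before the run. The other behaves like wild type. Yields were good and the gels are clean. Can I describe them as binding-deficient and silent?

Both labels need another purification first. With AAA-ATPases, going through the prep without nucleotide can abolish one mutant's apparent binding while masking another's abnormal activity. Last-minute ATP does not reliably fix this, and good yields do not exclude it. Your two assays could simply agree because they share a prep.

Grow all three strains again and divide each pellet before breaking the cells. Process half as before. Give the other half 1 mM ADP from lysis through the final column, with identical magnesium. Keep both arms, because ADP is not always an improvement.

Use Bradford for concentrations, as ADP interferes with UV readings. Match the ADP in your assays too: a fiftyfold dilution carries over 20 µM. Then measure basal and MecA-saturated rates, binding and dissociation, using each arm's own wild type and independent preps.

If binding returns, write "did not bind when purified without nucleotide" and show both results. If it stays absent, your claim is stronger. This effect has been established in only one enzyme, so treat the first round as your ClpC pilot.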